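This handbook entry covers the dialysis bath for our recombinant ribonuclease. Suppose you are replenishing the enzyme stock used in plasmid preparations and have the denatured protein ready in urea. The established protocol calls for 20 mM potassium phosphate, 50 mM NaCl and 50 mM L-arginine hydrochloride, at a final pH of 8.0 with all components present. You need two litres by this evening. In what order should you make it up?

Skipping the last pH adjustment on seeing the word "arginine" would leave this bath off specification. The reason for sometimes omitting that step concerns the free base, which raises weak phosphate to about pH 10–10.5, an alkalinity that can help keep a refolding protein from aggregating. This recipe uses the hydrochloride, which produces no such rise, and it defines the pH of the complete mixture. The ordinary order applies.

1. Put 40 mL of 1 M potassium phosphate, pH 8.0, into about 1.8 L of water. Starting below the final volume leaves room for the solids and the titrant.
2. Dissolve 5.84 g of NaCl and 21.07 g of L-arginine hydrochloride. These amounts give 50 mM of each in two litres.
3. Adjust to pH 8.0 once everything has dissolved, using KOH if the reading is low. Doing this after the additions corrects any shift that they cause.
4. Make up to 2 L and chill, so that the protein enters a bath that is already cold.
5. Add the dialysis bag and continue with the established protocol.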